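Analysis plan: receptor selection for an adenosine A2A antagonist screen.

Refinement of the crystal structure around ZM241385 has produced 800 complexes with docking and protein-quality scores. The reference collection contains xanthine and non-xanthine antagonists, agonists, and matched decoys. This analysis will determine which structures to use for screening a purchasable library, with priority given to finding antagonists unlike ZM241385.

The usual practice is to retain only complexes that reproduce the crystallographic pose and contacts, which can discard the best screening pocket. Flipped poses can leave room for other chemotypes, and near-native models can underperform the crystal. We will therefore apply no pose filter.

The top 25 complexes by equally weighted normalized scores will be encoded as per-residue interaction fingerprints and clustered hierarchically, initially at Jaccard distance 0.6. Every cluster, including singletons, will contribute its best-scoring member.

After withholding some antagonists, we will dock the reference collection into these models and the crystal, retaining the best of three runs. Performance will be 100 × (A − 1/3)/(2/3), where A is the area under true-positive rate versus the square root of false-positive rate. Decoys and agonists will serve as separate negative sets. Chemotype enrichment at 1%, 5%, and 10% will show whether gains extend beyond ZM241385 analogues.

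Because support for this procedure is limited and retrospective, a model will replace the crystal only if its advantage persists on the withheld antagonists.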